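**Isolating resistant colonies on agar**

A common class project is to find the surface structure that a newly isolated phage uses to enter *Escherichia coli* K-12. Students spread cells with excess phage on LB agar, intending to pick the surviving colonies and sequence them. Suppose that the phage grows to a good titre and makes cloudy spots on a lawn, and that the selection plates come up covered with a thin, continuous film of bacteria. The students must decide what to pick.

They should pick nothing yet. A plate selects mutants only when the parent dies, and cells that display little receptor on LB can survive while remaining genetically sensitive. Sequencing the film would mostly return the parent.

First find a medium in which the phage clears the host. Inoculate LB and a supplemented minimal medium at 10⁵ CFU/mL, with and without one phage per cell, and record optical density for 24 hours. Divide the area under each infected curve by that of its control. Take a medium with a low ratio and visible clearing, and confirm that its agar version gives clear spots.

Use that recipe for the preculture, the selection plates, three rounds of streaking and the resistance test. Returning to LB can make parent and mutant look alike again. Use it also to check that the mutants adsorb poorly and that complementation restores adsorption and plaquing.

Evidence for this approach comes from a few *Pseudomonas* phages, and results vary between laboratories, so let the side-by-side comparison decide for your own phage.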